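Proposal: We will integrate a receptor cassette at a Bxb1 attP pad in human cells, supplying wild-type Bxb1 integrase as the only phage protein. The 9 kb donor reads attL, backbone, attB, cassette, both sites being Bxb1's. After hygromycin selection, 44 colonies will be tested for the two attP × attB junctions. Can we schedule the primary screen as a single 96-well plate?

Review: The plate count assumes one route, although the donor bears two att sites. If an enzyme can use either, a screen confined to one will lose true insertions. That happens with the enhanced lambda integrase IntC3, which tends to join genomic attP to attL and take in the whole plasmid, so that extra primer sets are needed.

It requires, though, an enzyme that accepts attL as a partner. Wild-type Bxb1 is a serine integrase that on its own pairs attP with attB. Its attL reacts with attR when the phage's directionality factor is present, and you supply none. The predicted junctions are thus the right ones to test.

One plate will do. Use 88 wells for the colonies, and the remaining eight for duplicate parental and no-template controls with each primer pair.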